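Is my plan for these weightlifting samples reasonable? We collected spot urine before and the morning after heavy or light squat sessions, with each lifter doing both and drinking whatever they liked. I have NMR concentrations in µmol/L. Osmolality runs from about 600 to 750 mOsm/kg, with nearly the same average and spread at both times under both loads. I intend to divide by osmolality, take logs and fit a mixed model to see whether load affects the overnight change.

Yes, your plan suits these data.

Division causes trouble when urine is much more dilute at one time or under one treatment, as often happens shortly after people exercise and drink heavily. Signals that do not dilute with the urine, such as background or fitted noise, then gain a false fold change equal to the earlier osmolality divided by the later one. In that situation you would screen every metabolite for measurability in dilute samples and for whether it tracks osmolality.

Your osmolalities, however, are alike at both times and under both loads. That ratio is about one, so division has no appreciable group difference to introduce. You can proceed in the ordinary way.

1. Do your normal quality control on peak assignments, fits and replicate precision. Keep and flag the occasional measured value below the quantification limit, and handle true nondetects as censored.

2. Divide each concentration by the osmolality of the same sample. With µmol/L over mOsm/kg, the result is approximately µmol/mOsm.

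3. Take the natural logarithm of each result.

4. For each metabolite, fit time, load and their interaction as fixed effects, with a random intercept for lifter. Include session order if it varied. The interaction answers your question about whether the overnight change depends on load.

5. Look at the residuals for outliers and unequal variance, then adjust the interaction p-values across metabolites, for example with the Benjamini-Hochberg procedure.

6. Exponentiate each interaction estimate and its confidence limits. With baseline and the light load as references, this gives the fold change after heavy squats relative to that after light squats.

In the write-up, summarize osmolality by time and load so that readers can see it was comparable. Describe the outcomes as concentrations relative to total solutes, since spot samples do not tell you the total amount excreted.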